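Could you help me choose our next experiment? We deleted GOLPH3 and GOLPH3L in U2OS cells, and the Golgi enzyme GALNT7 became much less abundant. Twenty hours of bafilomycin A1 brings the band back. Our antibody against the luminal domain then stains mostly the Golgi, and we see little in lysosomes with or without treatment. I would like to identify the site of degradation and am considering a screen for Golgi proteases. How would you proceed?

Hold off on the screen, because lysosomes remain a good candidate. Bafilomycin also inhibits the Golgi's proton pump, and lengthy exposure may have prevented GALNT7 from moving on. Your band would return whether transport or breakdown had stopped. Meanwhile, lysosomes in untreated cells could be destroying your luminal epitope.

1. Tag the endogenous cytosolic tail so that leftover membrane stubs are detectable. Verify that tagging preserves Golgi retention.

2. Split wild-type and double-knockout cultures into an untreated arm and an arm receiving E64d, leupeptin and pepstatin A for 24 hours before harvest. Give neither bafilomycin. This pairing matters most, since rapid proteolysis can disguise substantial delivery.

3. Purify lysosomes on a magnetic column after a 24-hour dextran-magnetite pulse and 24-hour chase. Avoid detergent, and test for Golgi and ER markers.

4. Probe for full-length GALNT7 and small fragments with long exposures, normalizing to LAMP1. Stain matching coverslips.

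Greater lysosomal signal in the mutant, even if only with inhibitors, points to lysosomal disposal. The inhibitors do not reveal cargo in every line, so an absent signal cannot rule that route out.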